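Compensatory mutation is meant to prove that a bacterial small RNA pairs with a messenger. You change the RNA, then change its target to match, and look for restored regulation. If the altered bases also pair with a second required site, that contact stays broken, and a real interaction fails the test. An edit aimed at one job damages whatever else uses the same spot.

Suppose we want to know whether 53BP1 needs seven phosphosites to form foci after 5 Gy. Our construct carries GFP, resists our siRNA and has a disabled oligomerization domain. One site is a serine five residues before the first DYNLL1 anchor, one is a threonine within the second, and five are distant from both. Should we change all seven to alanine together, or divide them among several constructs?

Two targets sit where a partner binds, so editing them could remove more than we intend and mislead us about the cause. Like the RNA bases, they have a second contact to lose. Without oligomerization, foci rely on DYNLL1, so here the error would be to overrate phosphorylation. We have no matching repair to make, and must separate the edits.

Divide them. Even the serine outside the anchor reduces DYNLL1 binding when replaced, probably by altering the bound strand, and this adds to the threonine's effect.

1. Protect each anchor, at least five residues before it, and a small margin after it.
2. Change only the five distant sites in the main construct.
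3. Make the serine and threonine substitutions separately, and then together.
4. Compare binding and foci with the parent and an anchor-disabled control, counting partial binding losses as real.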